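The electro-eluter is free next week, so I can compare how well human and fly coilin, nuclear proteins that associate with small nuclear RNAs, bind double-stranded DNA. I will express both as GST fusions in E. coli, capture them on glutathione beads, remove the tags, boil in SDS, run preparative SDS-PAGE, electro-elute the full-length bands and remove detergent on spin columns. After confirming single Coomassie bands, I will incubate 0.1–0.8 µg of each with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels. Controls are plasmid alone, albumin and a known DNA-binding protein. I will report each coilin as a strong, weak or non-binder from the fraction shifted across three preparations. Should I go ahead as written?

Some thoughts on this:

A single Coomassie band tells us about protein purity, but says almost nothing about nucleic acid. Coilin associates with RNA, so it may collect bacterial RNA during lysis and carry it through the glutathione step. Boiling in SDS separates them without reliably destroying the RNA. Because RNA fragments of many sizes also migrate toward the anode, some can land in the excised slice, electro-elute with coilin, survive detergent removal and rebind.

The amounts make this matter. Just five percent RNA by mass in 0.8 µg of protein is 40 ng, against 15 ng of plasmid. It could occupy the binding surface and make a binder look inactive, or stain with ethidium and resemble shifted DNA. If human and fly coilin carry different amounts, we would see an apparent species difference that repeats across all three preparations. None of the listed controls would expose it.

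Incomplete refolding could also weaken binding, or create aggregates that trap plasmid. Much of coilin is disordered and has little structure to regain, which lessens that concern, though our ranking will describe proteins recovered from SDS. Residual detergent could mask positive charges, but the spin columns address that directly.

Too little protein is an unlikely explanation for a negative. At roughly 60 kDa, we have about 2–13 picomoles against 8 femtomoles of plasmid, or some 200–1,600 molecules per DNA. Reasonably tight binding should produce a visible shift, provided those molecules have their binding sites free.

We should not run it quite as written, because RNA carryover is a credible risk, although its size is uncertain. We should add an RNase digestion with a high-salt wash on the beads, so that the preparative gel then removes the small nuclease. We should also run each final protein without plasmid on the ethidium gel, at and above the highest assay dose. Once those lanes are blank, a weak or absent shift becomes much more believable as a property of the coilin preparation itself.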